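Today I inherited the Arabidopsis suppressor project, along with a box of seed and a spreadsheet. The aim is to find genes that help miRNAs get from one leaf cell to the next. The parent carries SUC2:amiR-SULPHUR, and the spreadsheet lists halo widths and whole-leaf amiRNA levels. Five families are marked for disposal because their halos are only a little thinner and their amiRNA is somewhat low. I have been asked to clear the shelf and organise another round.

What catches my eye is that the source is the companion cell. From there, amiRNA can enter sieve elements through primary plasmodesmata and unload in young leaves. A plant with poor secondary plasmodesmata could still make respectable halos, so those five families stay.

I need an ATML1-driven line, clearly bleached but fertile, with a single insertion locus. RNA made in the nearly colourless epidermis will have to cross secondary plasmodesmata before I see anything. I'll check that mesophyll P19 reduces the bleaching and that a binding-defective version doesn't.

Then I'll cross the five families to that line, segregate away the old reporter, and use the new parent for the next mutagenesis too. I'm looking for partly greener blades, scored as chlorotic area over rosette area, ideally with SULPHUR still repressed in isolated epidermis.

Low amiRNA doesn't settle anything. I'll divide mesophyll abundance by epidermal abundance and compare with the parent, including hemizygous plants as a dose control. A reduced ratio with normal AGO1 loading would justify pursuing a family. This design has little track record, so I won't promise a yield.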